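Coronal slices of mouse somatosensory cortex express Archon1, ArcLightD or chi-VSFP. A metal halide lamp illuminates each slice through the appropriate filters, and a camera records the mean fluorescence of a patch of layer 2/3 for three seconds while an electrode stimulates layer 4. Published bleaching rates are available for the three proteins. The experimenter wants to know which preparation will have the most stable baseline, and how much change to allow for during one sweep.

Write resting fluorescence as F = I + B, where I comes from the indicator and B from background. If these lose fractions a and b during a sweep, the recording loses

L = (aI + bB) / (I + B).

Photostability in laser-lit single cells describes a, under different light. It says nothing about B or b. A lamp excites Archon1 weakly, making I small and pulling L toward b. A stable protein can therefore give the dimmest, fastest-fading recording.

Allow several percent for Archon1, roughly half that for ArcLightD and about one percent for chi-VSFP. The evidence is thin and the role of autofluorescence is unconfirmed, so measure L directly.

Record matched unstimulated sweeps and, before filtering, calculate 100 × (F_start − F_end) / F_start. Rank by that value, reporting brightness and absolute loss alongside it. Unlabeled slices imaged through each filter set estimate B and b.

Since stimulated sweeps share this drift, the response is (F_stimulated − F_unstimulated) / F_rest. Confirm that the correction flattens an independent unstimulated sweep, and distrust slow features no larger than the residual.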